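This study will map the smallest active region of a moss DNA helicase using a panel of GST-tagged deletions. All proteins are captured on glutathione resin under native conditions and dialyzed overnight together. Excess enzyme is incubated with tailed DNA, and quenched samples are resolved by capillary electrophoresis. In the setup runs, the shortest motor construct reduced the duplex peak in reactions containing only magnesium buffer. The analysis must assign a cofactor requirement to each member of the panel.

The natural first move is to compare peak areas with and without ATP and label any construct active in both as ATP-independent or contaminated. We will defer that classification, because individual deletions may retain different amounts of cellular nucleotide despite sharing a dialysis bath. Electrophoresis of the DNA cannot show what fueled its separation.

Each stock will have its A260/A280 recorded against dialysate. Ratios near 1, compared with roughly 0.6 for clean protein, will flag possible nucleotide or nucleic acid. Flagged stocks, and any active without ATP, will undergo further buffer changes until the ratio stabilizes near 0.6. Persistently high stocks will be tested for nucleic acid, and SDS-PAGE will establish protein integrity.

The primary comparison will use aliquots from before and after this treatment, matched for concentration and run with and without ATP. Restored dependence will be scored as consistent with co-purified nucleotide, and complete inactivity as possible damage. Continued activity without ATP will trigger tests for degradation and passive melting. Because it is unknown how widespread retention is, each construct will be judged separately.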